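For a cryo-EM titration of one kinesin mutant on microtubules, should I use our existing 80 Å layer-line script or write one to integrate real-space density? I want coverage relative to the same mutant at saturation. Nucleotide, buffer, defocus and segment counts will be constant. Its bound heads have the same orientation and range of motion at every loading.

The line depends on something besides binding, and readouts like that can hide positives. T cells, for instance, can recognise a target yet make almost no cytokine, probably because that takes a stronger stimulus. With kinesin the added requirement is order, so a wobbly mutant looks underloaded beside a rigid reference.

That error needs a difference in mobility between sample and reference, however, and you have none. Your reference is the same protein, moving the same way at every point. Whatever intensity its motion costs is a constant factor, which cancels in the ratio.

Use the existing script. Subtract background, divide by the saturated intensity, and take the square root for approximate relative coverage.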